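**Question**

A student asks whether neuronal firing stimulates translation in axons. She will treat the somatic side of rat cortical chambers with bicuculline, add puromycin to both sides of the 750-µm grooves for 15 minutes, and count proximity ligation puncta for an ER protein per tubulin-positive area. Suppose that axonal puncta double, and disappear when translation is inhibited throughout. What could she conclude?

**Model answer**

Unequal axon growth is the familiar objection, but normalising to tubulin area deals with it.

The weakness is that a product is marked everywhere and assumed to have stayed put. If it travels, a busier source makes its recipients look busier too. Plant biologists see false halos of gene activity when a fluorescent reporter passes from expressing root cells into adjoining ones.

Firing might likewise increase synthesis in, or export from, cell bodies, which she would misread as axonal translation. Global inhibition erases both. She could conclude only that axons contain more newly made protein, of unresolved origin.

Neither the grooves nor the brief pulse settles this, because somatic puromycin by itself can give axonal signal under these conditions, possibly through fast transport. She should repeat both treatments with puromycin restricted to axons, confirming unlabelled cell bodies, and with puromycin restricted to cell bodies, measuring axonal crossover. The labelled compartment should always hold less fluid. An increase with axon-only labelling, above inhibitor background, would support her hypothesis.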